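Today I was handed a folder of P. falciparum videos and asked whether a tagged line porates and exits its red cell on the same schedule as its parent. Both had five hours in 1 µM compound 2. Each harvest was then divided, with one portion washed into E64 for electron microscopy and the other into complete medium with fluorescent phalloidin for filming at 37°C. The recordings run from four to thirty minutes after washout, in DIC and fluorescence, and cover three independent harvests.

My first question is what the filmed cells were sitting in. If it contained E64, I would distrust the clock, because that inhibitor can roughly double the wait for vacuole rupture and poration and may blur differences between lines. Reports from different labs are mixed, so I would have to check that with matched chambers. Here, though, only the electron microscopy portion received E64. The videos show egress without it, and the arrests were matched, so I can time them in the ordinary way.

1. I will code the filenames so that I score blind, then mark every mature schizont or fresh rupture site in the opening frame.
2. I will add four minutes to each video timestamp so that all times run from washout.
3. For each cell, I will note vacuole rupture, seen in DIC as an abrupt fall in contrast with sharper, more mobile merozoites. Then I will note phalloidin entry and host cell rupture.
4. Poration usually comes only seconds before the cell bursts, so it may fall between frames. In those cases I will give host rupture time as its upper bound.
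5. Anything that burst before filming stays in, entered as at or before four minutes. Removing those cells would make a faster line seem slower.
6. I will report the proportion still intact at thirty minutes and plot cumulative rupture. If the curves are still climbing at the end, I will ask for longer recordings.
7. I will find each line's median within each harvest and summarize the three paired differences with a confidence interval, treating the harvest as the replicate.

If the tagged parasites look odd as they emerge, I will ask to see schizonts that never had a PKG inhibitor before calling it a defect. Otherwise this folder contains what I need, and I can start scoring this afternoon.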